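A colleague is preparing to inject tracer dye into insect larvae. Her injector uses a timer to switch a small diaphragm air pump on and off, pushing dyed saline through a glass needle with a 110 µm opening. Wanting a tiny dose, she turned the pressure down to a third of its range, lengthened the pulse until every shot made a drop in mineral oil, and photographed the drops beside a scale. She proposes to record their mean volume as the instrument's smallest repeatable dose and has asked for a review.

Most people would also turn the pressure down first, but her minimum may be about twice what the instrument can achieve. Nothing leaves the tip until pressure exceeds 2γ/R, where γ is interfacial tension and R is meniscus radius. Her pump starts from rest on every shot. A weak drive probably crosses that threshold slowly and inconsistently, so ejection becomes dependable only with pulses long enough to make large drops.

She should repeat the calibration at maximum pressure, starting at 10 ms with no restrictor. Holding the pressure fixed, she should shorten the pulse by 1–2 ms at a time, photograph several drops per setting, and convert diameters using V = πd³/6. When shots fail or scatter climbs sharply, she should return to the shortest stable pulse and confirm it with fresh drops. If the liquid jets, she should ease the pressure down.

Roughly 25 nL with 15% scatter is a reasonable expectation. The evidence behind those figures is thin and the mechanism is unconfirmed, so her own photographs at both pressures should settle what she records.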